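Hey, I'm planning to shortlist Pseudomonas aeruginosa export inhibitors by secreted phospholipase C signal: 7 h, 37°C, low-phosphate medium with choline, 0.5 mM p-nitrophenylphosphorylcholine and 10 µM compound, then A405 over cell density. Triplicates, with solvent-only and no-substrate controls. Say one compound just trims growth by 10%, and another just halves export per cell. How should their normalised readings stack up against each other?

This chromogenic assay is simplest with purified enzyme or clear supernatant, where colour comes only from product, all the enzyme is extracellular, and its amount is constant. A growing culture departs from those conditions in ways that need sizing.

First, cells scatter at 405 nm, and Pseudomonas pigments, particularly pyoverdine, absorb there. Left in, this background would compress differences. Matched no-substrate wells measure it, however, and 0.5 mM substrate can yield several absorbance units of nitrophenolate. Subtraction should be adequate while readings remain in the linear range.

Second, enzyme retained in the periplasm might still meet this small substrate and hide an export defect. The outer membrane of P. aeruginosa is unusually impermeable, which favours the secreted enzyme. Even if an unchanging cell-associated activity supplied a fifth of the control signal, halving export would read 0.6 instead of 0.5. Erasing the difference would require retained enzyme to work almost as well as free enzyme, which is unlikely in intact cells.

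Third, colour accumulates over seven hours while density is an endpoint, so division corrects growth only approximately. Slower growth could also delay induction by phosphate limitation. But the medium starts low in phosphate and choline provides a separate inducing signal. A 10% growth deficit should shift the ratio by roughly ten percent or so, far short of the twofold change needed to mimic the export inhibitor.

With background subtracted and solvent-only set to 1, the growth-trimming compound should therefore read near 1, roughly 0.9 to 1.1, because signal and density fall together. The export inhibitor should read about 0.5, perhaps 0.6. The two should separate clearly, making the ratio suitable for shortlisting, with hits subsequently checked for direct enzyme inhibition or reduced expression.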